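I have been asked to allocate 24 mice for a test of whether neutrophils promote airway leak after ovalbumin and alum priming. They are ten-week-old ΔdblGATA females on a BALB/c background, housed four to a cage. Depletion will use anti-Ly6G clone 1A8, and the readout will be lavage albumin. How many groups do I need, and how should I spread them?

Monocyte loss is the familiar worry, but that belongs to anti-Gr-1, and 1A8 spares them.

What gives me pause is removing cells by one antigen in an allergic lung. An antigen trusted elsewhere can turn up on a second population, whose work is then credited to the first. In ordinary mice primed this way, many eosinophils can express Ly6G and fall with 1A8, probably directly, which would call for eosinophil counts and perhaps anti-CCR3 groups.

That requires eosinophils to be there, and ΔdblGATA mice lack the lineage. Two groups will do. I'll randomise two mice per cage to 1A8 and two to isotype, giving twelve each, confirm neutrophil loss as usual, and report the result for this strain.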